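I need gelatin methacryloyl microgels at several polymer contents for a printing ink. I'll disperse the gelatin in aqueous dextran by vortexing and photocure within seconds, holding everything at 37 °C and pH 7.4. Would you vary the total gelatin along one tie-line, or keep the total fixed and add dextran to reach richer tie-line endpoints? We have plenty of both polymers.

Premature setting of gelatin is the familiar hazard, but working at 37 °C takes care of it. The choice turns on those few seconds. A diagram of fully separated phases need not apply to a mixture caught just after vigorous stirring, which may still be partly blended. If your droplets are caught like that, extra dextran would concentrate them less than predicted, and the second design could yield several nearly identical inks.

There is a precedent in PEG-dextran microgels. When they are vortexed and cured immediately, pellet polymer content varies about linearly with total PEG rather than with the endpoint, though blending is only the inferred explanation. I suspect the same for gelatin, so I would begin with your first option and test it.

Cover at least a twofold range of total gelatin, staying safely two-phase with the dextran-rich phase in excess. Make one extra batch at the middle total on a different tie-line, and keep the delay constant. Measure the polymer fraction of washed, swollen, equally packed pellets. If the equal-total batches match, calibrate against total gelatin with a line that includes an intercept. If they follow their endpoints, switch to your second option.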